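An acetyl tag marks new histones, the proteins that yeast loads onto freshly repaired DNA. I'd have expected it to build up at a repair site, but the signal stays roughly flat, probably because enzymes strip it off quickly. With those enzymes inhibited, a passing rise appears. What I take from this is that a low level can conceal a busy process whenever something disposes of the evidence.

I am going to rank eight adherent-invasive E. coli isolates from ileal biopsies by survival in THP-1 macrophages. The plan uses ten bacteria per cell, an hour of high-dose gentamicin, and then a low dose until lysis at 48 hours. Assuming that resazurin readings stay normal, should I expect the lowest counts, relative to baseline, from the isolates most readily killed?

My endpoint is also a remainder, and any extra route of loss will shrink it. Bacteria can leave macrophages alive, whereupon gentamicin disposes of them, much as the enzymes seem to dispose of the tag. The bottom of my ranking could therefore hold both readily killed isolates and frequent escapers. Release can differ about tenfold, though I can't predict how much of a deficit it explains. Resazurin averages over the well and can miss individual dying cells ejecting bacteria.

My equivalent of inhibiting the enzymes is to suspend the antibiotic, although I must then collect from outside the cells. I'll wash twice, allow two hours in drug-free medium, and plate both supernatant and lysate, doing this at several times in separate wells. Low retention with high release won't qualify as poor survival. Since optical density can overlook the first divisions, I'll follow each isolate in the assay medium by microscopy and use a shorter window if it multiplies.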